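An electrophysiologist would expect a tenth as much reagent to modify a channel ten times more slowly. At high concentrations it may slow only about twofold, probably because the reaction waits for the channel to expose its site. Further dilution restores sensitivity.

Bacterial sensor kinases set a related trap. A mutant with a fraction of normal activity can control a cellular reporter perfectly well, so its defect shows when the enzyme is assayed directly. In each case, output has levelled off while input still varies.

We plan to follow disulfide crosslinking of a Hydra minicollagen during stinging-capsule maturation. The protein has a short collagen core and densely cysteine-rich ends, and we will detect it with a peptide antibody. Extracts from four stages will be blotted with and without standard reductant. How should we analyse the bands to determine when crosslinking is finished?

Band position may level off too, since a subunit's first link probably shifts it out of the monomer band and later links add nothing to the score. Disulfide number would then be hidden, like reagent concentration or kinase activity, and completion would be dated too early. This needs checking for minicollagen.

Differences among cysteine-rich oligomers may require partial reduction to appear, so establish the dose before fitting a time course.

1. Homogenize with N-ethylmaleimide to block free thiols, keeping the insoluble capsule walls in the sample.
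2. Try every stage at 0, 1, 4, 10 and 30% β-mercaptoethanol, matching protein and heating. Do not assume that 4% reduces completely.
3. Transfer the whole gel, including wells, and calculate oligomer/(monomer + dimer + oligomer).
4. Compare stages at doses giving a mixture, checking that their order holds across those doses.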